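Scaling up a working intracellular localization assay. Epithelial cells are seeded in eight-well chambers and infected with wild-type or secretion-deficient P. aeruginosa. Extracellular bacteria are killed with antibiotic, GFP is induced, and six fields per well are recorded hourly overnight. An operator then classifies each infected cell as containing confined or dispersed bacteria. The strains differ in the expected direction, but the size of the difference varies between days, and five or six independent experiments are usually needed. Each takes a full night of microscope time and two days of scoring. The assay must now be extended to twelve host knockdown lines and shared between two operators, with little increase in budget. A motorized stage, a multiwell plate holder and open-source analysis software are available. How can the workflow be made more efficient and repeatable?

Move to a fixed endpoint in 96-well imaging plates with automated scoring. Use the existing movies to select the earliest time with good strain separation and little cell loss.

Check the label before scaling. Inducing a GFP plasmid with arabinose can reduce type III secretion and dispersal in wild type, narrowing the strain difference. This may vary by construct, so compare wild type carrying a type III promoter GFP reporter instead, and check EGTA-triggered secretion with and without arabinose. If induction impairs either behavior, use the reporter for wild type and induce only the mutant. The reporter misses bacteria with secretion switched off, so counting all confined bacteria requires inside/outside antibody staining.

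Twelve knockdowns plus non-targeting and parental controls, with both strains in duplicate, occupy 56 inner wells, leaving four for uninfected controls. Each plate is then a complete replicate. Vary positions between runs, fix in 4% paraformaldehyde, stain nuclei and cell outlines, and acquire 9 to 16 preset fields per well with autofocus, aiming for at least 100 infected cells per condition.

Segment with Cellpose or CellProfiler and classify on bacterial area and dispersion. Validate against roughly 200 cells scored blind by both operators, then lock the settings. Record cell number and infection rate too, because altered survival or uptake can mimic altered localization.

To reduce daily variation, standardize confluence, passage range, bacterial growth phase and treatment timing, and plate every inoculum. Run three or four independent plates, comparing each knockdown with its same-plate control and treating day as a block. Each operator should run whole plates, so operator differences cannot masquerade as knockdown effects.

Pilot one control plate each before scaling up, and reserve overnight imaging for confirming hits with an independent knockdown. If fixation loses fragile infected cells, image the same layout live at two or three times instead.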